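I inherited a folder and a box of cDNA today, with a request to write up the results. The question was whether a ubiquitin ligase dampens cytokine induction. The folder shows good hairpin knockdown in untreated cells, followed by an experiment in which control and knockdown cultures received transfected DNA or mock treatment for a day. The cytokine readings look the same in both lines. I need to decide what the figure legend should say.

Most people would cite the resting knockdown and write "no effect." But stimulation can restore a silenced transcript, even while controls stay flat. The evidence is thin and covers only mRNA, so I'll check our own harvest cDNA.

I'll measure the ligase in all four groups, take ΔCq as ligase minus reference, and compute the fraction remaining, 2^−(ΔCq_knockdown − ΔCq_control), for each treatment. If it climbs toward 1 with DNA, my legend will say "inconclusive," and I'll repeat the experiment with a knockout, which needs no RNA interference.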